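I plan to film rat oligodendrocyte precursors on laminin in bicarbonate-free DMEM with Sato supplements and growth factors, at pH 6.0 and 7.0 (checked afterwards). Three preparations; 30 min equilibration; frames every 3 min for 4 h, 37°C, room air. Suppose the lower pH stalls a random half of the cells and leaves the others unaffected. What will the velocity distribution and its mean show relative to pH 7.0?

If stalling is random, the cells that keep moving are a representative sample of the original population. The distribution at pH 6.0 is then an equal mixture of stationary cells and cells with the pH 7.0 distribution.

Omitting bicarbonate could alter intracellular pH regulation and baseline motility, but both groups share that condition. It would obscure the comparison only if control cells barely moved, which is unlikely over four hours on laminin with growth factors. Omission also avoids the alkaline drift that bicarbonate medium undergoes in room air, and the final pH check would reveal substantial drift from weak buffering.

Tracking noise matters slightly more, because stationary cells still show apparent movement. As a rough example, 0.3 µm of apparent displacement per frame gives 6 µm/h. Against a measured control speed of 40 µm/h, the mixed mean would be 23 µm/h instead of 20. Jitter would have to approach the real step size to hide the effect. Precursors also pause naturally, but averaging each cell over four hours should separate most pauses from sustained arrest.

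The distribution of per-cell speeds at pH 6.0 should therefore show a peak near zero containing about half the cells, plus a component with the same position and shape as the control distribution at half its height. It will look bimodal to the extent that control speeds lie clear of zero. The mean will fall to about half the pH 7.0 value, or slightly above, provided stalled cells are retained and no minimum-movement filter removes them.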